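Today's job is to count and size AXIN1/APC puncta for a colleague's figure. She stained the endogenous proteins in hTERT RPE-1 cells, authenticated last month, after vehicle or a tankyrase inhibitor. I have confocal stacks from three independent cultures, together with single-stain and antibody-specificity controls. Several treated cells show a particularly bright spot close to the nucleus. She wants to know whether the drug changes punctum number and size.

Those bright spots would give me pause in HEK293 or one of its derivatives. There, adenoviral E1B-55k can pull endogenous AXIN1, APC, DVL2 and tankyrase into what is usually a lone perinuclear aggregate, 1–4 µm wide, with nothing overexpressed. Not every lab sees it clearly, so I would check by co-staining, tally those bodies apart, and confirm with knockdown and a line free of the protein.

But these are RPE-1 cells, which were immortalized with telomerase and have no E1B-55k. That cause is absent, and closeness to the nucleus is no reason in itself to reject a spot. Ordinary object-based colocalization is the right analysis, with no extra stain or knockdown.

First I will check her controls for bleed-through and nonspecific staining, and make sure the stacks are unsaturated and share acquisition settings. Then I will hide the treatment labels and outline whole cells.

Next I will subtract background and segment each channel in three dimensions, holding the thresholds constant across treatments. I will fix an overlap rule in advance and count every object that meets it, including the bright perinuclear ones. Shifting one channel within the cytoplasm will tell me how much overlap to expect by chance.

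For at least 100 cells per condition, I will record punctum number, size and intensity, along with diffuse signal. Spots at the diffraction limit will be listed as unresolved. I will summarize each culture and compare drug with vehicle using the cultures as replicates.

The legend will call the objects AXIN1/APC puncta, because staining does not show that they degrade β-catenin, and smaller complexes may be hidden in the diffuse signal. I can start on the existing images this afternoon.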